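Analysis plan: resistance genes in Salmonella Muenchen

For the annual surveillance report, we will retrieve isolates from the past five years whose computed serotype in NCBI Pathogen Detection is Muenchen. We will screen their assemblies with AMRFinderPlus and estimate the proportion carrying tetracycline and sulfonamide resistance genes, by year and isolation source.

The denominator will be verified first. Although the computed serotype comes from SeqSero2, around 5% of these genomes can be expected to type differently, chiefly as Valdosta, when we run that program on their assemblies. Filtering on the database field could therefore credit another serovar's genes to Muenchen.

1. We will retype reads and assemblies with SeqSero2, recording version and settings, and retain isolates called Muenchen both times.
2. We will withhold probable mixtures, recognised by several bettercallsal calls together with SISTR quality warnings.
3. Where reads and assembly conflict, we will examine the antigen genes.
4. Where both give the same other serovar, we will build a tree of the disputed antigen gene (fliC for Valdosta) and cluster core genome MLST profiles and the pangenome, with references for both candidates.

Groups placed outside Muenchen by all of this evidence will be excluded. Because that rule has not been validated, a supplement will show prevalence with them restored. The headline estimate will use the confirmed Muenchen set.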